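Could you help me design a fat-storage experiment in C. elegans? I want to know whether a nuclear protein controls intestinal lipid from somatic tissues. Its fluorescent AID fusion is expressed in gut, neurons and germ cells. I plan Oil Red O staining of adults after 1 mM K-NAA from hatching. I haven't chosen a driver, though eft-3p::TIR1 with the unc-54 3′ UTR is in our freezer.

With that strain alone, your whole conclusion would depend on a single label being exclusive. Labels often cover populations that nobody examined when they were adopted. In the mouse abdominal cavity, the macrophage marker CD115 also appears on apparent dendritic cells, which inflate the macrophage count until a second stain separates them.

Your extra population could be germ cells. Reproduction affects fat stores, so you might report a somatic function that really belongs to the germ line.

Although designed for soma, eft-3p::TIR1 can strongly deplete germline targets, probably because germ cells make some TIR1. Not every lab sees this, so test your protein. Average its fluorescence over three distal gonad regions, subtract untagged background, and compare with tagged animals lacking TIR1. Then stain fat after germline-only depletion with sun-1p and gut-only depletion with ges-1p, measuring germ cells in both. A lipid change with germline protein preserved supports somatic action, especially if verified germline depletion does nothing.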